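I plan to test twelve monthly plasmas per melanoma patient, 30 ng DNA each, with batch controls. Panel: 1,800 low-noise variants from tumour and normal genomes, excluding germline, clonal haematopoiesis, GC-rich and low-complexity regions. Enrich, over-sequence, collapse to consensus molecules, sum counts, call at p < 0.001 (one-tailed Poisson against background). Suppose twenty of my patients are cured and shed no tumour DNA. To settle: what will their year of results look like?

I'll start with the counts. Thirty nanograms is about 9,000 haploid genomes, so 1,800 sites offer roughly 16 million observations, of which perhaps several million survive processing. At an illustrative consensus error rate of one per million, I expect a handful of mutant molecules in a tumour-free sample.

Could summing so many errors break the Poisson model? Independent rare errors still sum to an approximately Poisson count, even when the sites have different rates. Trouble needs correlated errors or a wrong mean. Amplification creates correlated copies, but consensus calling collapses them, and selecting quiet sites removes the likeliest repeat offenders. If my background were five molecules, I would call at fourteen. Underestimating a true mean of six would raise false calls to about 0.4%, still only one across this cohort. Frequent positives would need something nearer a doubling.

So what differs between patients and controls that might double it? Melanoma variants are mostly C-to-T changes, which cytosine deamination can mimic, so a background averaged over all substitution types wouldn't cancel. Batch controls read at the same sites and handled alike do capture that. They can't capture a patient's own blood clones, which could give positives month after month, but I've screened against the matched normal and excluded clonal haematopoiesis. An undetected clone is unlikely to hit sites chosen from the tumour's private mutations. Neither concern looks large here.

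I therefore expect an almost entirely negative year. Across 240 tests, the nominal expectation is at most 0.24 false calls, giving roughly a 79% chance of none and about a 1.2% chance of any for each patient. Most likely all twenty stay negative throughout. If one does test positive, I expect a single marginal result that disappears on the next draw, whereas repeated or rising positives would need investigating.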